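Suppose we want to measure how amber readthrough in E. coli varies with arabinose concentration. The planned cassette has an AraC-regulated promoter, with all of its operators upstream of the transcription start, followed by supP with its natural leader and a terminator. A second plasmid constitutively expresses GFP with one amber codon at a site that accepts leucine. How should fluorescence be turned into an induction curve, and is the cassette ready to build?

Start from the signal and work backward.

1. A fluorescent molecule appears when a ribosome passes the amber codon and finishes GFP. Apart from a small background, this requires mature, charged suppressor tRNA to compete successfully with release factor 1.

2. The supply of that tRNA depends on both transcription and maturation. Fluorescence therefore follows induction only if the transcript yields a working suppressor.

3. This link can break when an operator is transcribed and joined directly to the tRNA's 5′ end. In E. coli, supP arranged that way under the LldR promoter can lose all function. A hammerhead ribozyme cutting just before the tRNA's first nucleotide restores it.

4. So ask what RNA this cassette makes. Polymerase copies from the transcription start onward, and every operator here lies upstream of that point. None enters the RNA. The product is an ordinary precursor with its natural leader, which RNase P trims in the usual way. There is no operator extension for a ribozyme to remove.

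5. Total fluorescence also grows with cell number. Subtract the medium blank from both fluorescence and optical density, then calculate S = corrected fluorescence / corrected optical density.

6. Cells contribute autofluorescence and a little readthrough of their own. Grow a reporter strain with an empty vector at each arabinose concentration, and calculate net signal = S with suppressor − S without suppressor.

7. To express this relative to uninterrupted translation, measure a matching stop-free GFP under the same conditions and subtract its autofluorescence. Divide the net signal by that value.

8. Plot the ratio against arabinose concentration, using replicate cultures at a similar growth stage. The point without arabinose shows the leak, and the rise above it shows induction.

Build the cassette as planned, with its natural leader and no ribozyme, and collect the curve.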